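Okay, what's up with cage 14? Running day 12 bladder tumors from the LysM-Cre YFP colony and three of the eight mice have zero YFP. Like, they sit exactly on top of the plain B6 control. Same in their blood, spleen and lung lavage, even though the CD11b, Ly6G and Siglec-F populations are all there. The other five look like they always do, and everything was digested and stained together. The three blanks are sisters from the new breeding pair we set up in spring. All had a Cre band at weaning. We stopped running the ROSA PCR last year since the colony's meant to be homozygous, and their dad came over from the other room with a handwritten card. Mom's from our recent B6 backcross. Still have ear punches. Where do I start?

Start with the ROSA PCR on those ear punches, because the sisters most likely inherited no reporter. Mom may well be heterozygous after the backcross, and Dad's card is unverified. If either were homozygous, every pup would carry a copy. Five good samples alongside them clear your prep.

Run the three sisters, both parents, a known positive, B6 and water, using an assay that detects both wild-type and reporter alleles. Repeat Cre with Lyz2-specific primers at the same time.

- If they have only wild-type ROSA, that's your answer. Replace the pair with genotyped homozygotes, or intercross carriers.
- If they have the reporter but no Lyz2-Cre, the weaning band was wrong or generic primers picked up another driver from Dad. Trace him in the other room's records.
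- If both are present, confirm with fresh tissue and YFP-specific primers, since some ROSA assays also detect other inserts. Then test for stop cassette excision in myeloid cell DNA.

Save some spleen from the blanks today, hold that pair's offspring out of experiments, and check any other litters Dad sired. The three are out of the YFP analysis, but their antibody data may be usable if Cre genotype and background check out.

From now on, genotype every new breeder at both loci and check a drop of blood for YFP before implanting tumors.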